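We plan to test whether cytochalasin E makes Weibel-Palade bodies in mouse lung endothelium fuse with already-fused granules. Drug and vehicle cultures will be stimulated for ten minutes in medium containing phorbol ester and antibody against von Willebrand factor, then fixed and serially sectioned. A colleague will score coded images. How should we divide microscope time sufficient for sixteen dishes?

Scorer bias is the obvious worry, but coding the images deals with that. The harder problem is that every dish contains a label gripping the material whose movement is under study. Labels can change living processes without visible harm, and replication only measures the changed process more precisely. In plants, for example, MitoTracker Red can make mitochondria look longer, for uncertain reasons, however well the stained batches agree.

Here the antibody tethers outgoing cargo while the drug may slow its expulsion. Their combined effect would appear only in treated dishes, inflating the apparent role of actin.

This happens in the endothelial cultures where it has been examined. Cytochalasin alone leaves fused granules open for minutes with no rise in cumulative fusion, whereas drug plus antibody makes roughly half of events cumulative. Trapped cargo probably stalls clathrin-mediated membrane retrieval. Mouse lung cells may behave similarly, and the allocation should let us find out.

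Use four independent preparations, each split into four dishes: drug and vehicle, with and without antibody during stimulation. Label external cargo in all of them after fixation, without permeabilisation, using antibody and 10 nm gold. Score the fraction of fused granules contacting another. Report drug minus vehicle without antibody as the drug's effect, and subtract that from the corresponding difference with antibody to estimate the interaction.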